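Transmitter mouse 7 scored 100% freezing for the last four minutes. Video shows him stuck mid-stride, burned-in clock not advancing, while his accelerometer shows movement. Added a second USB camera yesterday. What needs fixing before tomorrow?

The video capture needs fixing. The stream stalled, and the software scored identical frames as freezing. The likeliest cause is that the two cameras are competing for USB bandwidth or power, so put them on separate USB controllers, with no shared hub. Neighboring ports often share a controller, which you can check in Windows Device Manager by viewing devices by connection. If you can't separate them, use MJPEG or drop to 640 by 480. Keep the frame rate if you can, and recheck your freezing threshold after any image change.

The other candidates are power saving and an overloaded computer. Disable USB selective suspend and sleep, record to a local SSD with plenty of space, and reseat the cable in case it was disturbed yesterday. Also confirm that each camera is still assigned to the right chamber, because moving ports can swap them.

Tonight, run both cameras and the telemetry for longer than a full session, with a running stopwatch in each view and Task Manager open. If it stalls only with both cameras, suspect USB capacity, unless CPU or disk use is near its limit. If one stalls on its own, swap its cable, then the camera. If you can't get a clean run, go back to one camera tomorrow or put the second on a laptop.

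For mouse 7, mark everything from the last advancing frame as missing. You may be able to estimate immobility from his accelerometer by calibrating it against the good part of the video, but label that as a separate measure. Check the event log to see whether tones and any shocks continued, and don't simply rerun him, since extra exposure changes his learning history.

Finally, screen everything recorded since the camera was added for shorter stalls. A live image has pixel noise even when the mouse is still, so sustained runs of exactly zero frame difference are a useful flag, which you can confirm against the burned-in clock.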